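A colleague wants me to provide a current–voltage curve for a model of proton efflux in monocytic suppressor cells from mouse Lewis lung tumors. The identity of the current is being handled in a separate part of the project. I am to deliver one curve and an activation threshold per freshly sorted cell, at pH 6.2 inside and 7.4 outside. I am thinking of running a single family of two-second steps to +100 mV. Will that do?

These cells have small Hv1 currents, which become awkward when identification depends on tails that seem too faint to measure reliably. They may also cope poorly with long steps repeated throughout a drug application. My job involves neither, since I need only one family per cell, and they withstand two-second steps to +100 mV. Steps are also the normal way to obtain a threshold. I will run the family as planned, plot leak-corrected current at the end of each pulse against voltage, and expect activation to begin near −15 mV.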